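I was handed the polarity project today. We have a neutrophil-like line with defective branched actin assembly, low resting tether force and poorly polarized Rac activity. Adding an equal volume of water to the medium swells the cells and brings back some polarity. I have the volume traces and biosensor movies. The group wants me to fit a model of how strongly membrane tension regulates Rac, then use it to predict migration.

The usual move would be to treat swelling as a tension increase and fit Rac against it, but I could be fitting to an input that never changed. Area scales as volume to the two-thirds power, so even doubled volume needs only about 60% more surface. Neutrophils store roughly 100% extra in folds. My starting prediction is thus a force ratio of 1.0, and the low baseline gives me no reason to expect more.

Before fitting anything, I need tethers from the same cells before and after dilution, timed to match the movies, plus an isotonic sham. Published experience is mixed, so our line needs its own check. I'll choose the smallest rise that matters, collect enough pairs to resolve it, and confirm sensitivity by inhibiting Arp2/3 in wild-type cells. Squaring the force ratio gives the apparent tension ratio at constant bending rigidity.

If force stays flat, this rescue cannot calibrate my model, though a brief spike remains possible. I'd then probe shape effects with confinement and try stronger dilutions, checking cell integrity, to get a measured rise.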